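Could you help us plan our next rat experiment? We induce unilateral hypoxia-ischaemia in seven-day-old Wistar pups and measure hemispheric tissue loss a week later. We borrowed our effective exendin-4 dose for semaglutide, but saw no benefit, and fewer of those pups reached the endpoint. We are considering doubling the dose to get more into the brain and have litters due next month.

Hold off on doubling it. In injured mouse pups, semaglutide can cause sustained hypoglycaemia and deaths at a dose tolerated for exendin-4, apparently hiding its benefit. Rats may differ, so check yours directly. Compare mortality, and take glucose readings from injured pups in every group before treatment, then at half an hour, two hours and one day. If levels sink, compare vehicle, your present dose and half that dose, each with and without oral glucose. Begin with 2 mg/g and adjust on repeat readings. Judge efficacy once glucose is normal and excess deaths have stopped.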